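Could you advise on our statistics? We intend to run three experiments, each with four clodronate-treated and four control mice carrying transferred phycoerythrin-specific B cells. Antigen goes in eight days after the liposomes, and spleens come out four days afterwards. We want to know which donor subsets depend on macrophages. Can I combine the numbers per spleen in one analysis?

Before combining anything, ask what your treatment term contains. When an intervention disturbs two things that both feed a measurement, the model assigns their joint effect to whichever you named, and replication only makes the error more precise. Cell biologists risk this with bafilomycin. Given to stop lysosomes digesting a protein, it probably also stalls the protein's journey there, so normal delivery looks slight.

Your named effect is macrophage removal. The unnamed one is that clodronate can leave the whole splenic B cell compartment much smaller twelve days later. You might obtain convincing reductions in every subset without any specific priming defect. Nobody knows why the compartment shrinks, and the evidence across labs is mixed, so look in your own mice.

Plot bead-based B cell totals by treatment as a result of their own. If they are lower, calculate 100 × subset events ÷ total B cell events per mouse, take logs, and combine the runs with experiment as a blocking factor.

Reserve some unimmunized recipients in each arm to confirm that donor frequencies are alike. If donor counts are alike instead, analyse counts. If neither agrees, divide responding counts by that arm's mean unimmunized donor count.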